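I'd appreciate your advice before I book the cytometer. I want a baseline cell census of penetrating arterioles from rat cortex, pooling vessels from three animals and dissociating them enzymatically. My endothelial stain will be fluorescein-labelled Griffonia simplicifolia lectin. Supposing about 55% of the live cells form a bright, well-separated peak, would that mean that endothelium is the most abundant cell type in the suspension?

A bright peak forms when many cells carry sugars that the lectin can reach and bind. Digestion releases smooth muscle as well as endothelium, and the cytometer records bound dye on either. Neither the size nor the sharpness of a peak identifies its cells.

Your peak may well be smooth muscle. When rat cortical arterioles are dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer, this lectin binds smooth muscle, a little over half the live cells, while CD31-positive endothelium remains dark. That pattern is known from young male Sprague-Dawley rats and results differ between labs, so test your own suspension as follows.

1. Set aside an aliquot for double staining, and others for single-stain controls.
2. Add 5 µL of lectin-FITC (Sigma L2895) to cells in 500 µL of PBS with 0.5% BSA and 2 mM EDTA. Incubate for 15 minutes at 4 °C and wash.
3. Stain with anti-CD31-PE at 10% v/v in 200 µL, also for 15 minutes at 4 °C, and wash again.
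4. Include a viability dye, and anti-CD11b in its own colour. Gate live single cells and exclude the CD11b-positive microglia and macrophages.
5. Plot lectin against CD31.

If you get two separate populations, the lectin-positive one is probably smooth muscle. Call it presumptive until you confirm it by smooth muscle actin staining, or by qRT-PCR for Acta2 and Myh11 on sorted cells.

If many cells carry both labels, the lectin binds your endothelium and cannot identify smooth muscle by itself. It can serve as an endothelial marker if it also spares the other cells. If there is no lectin signal, test the reagent and buffer on a positive control before interpreting it.

Repeat this check whenever the enzymes, buffer or lectin product change. For the census, leave the 55% unnamed until the co-stain is done, and take the endothelial figure from CD31.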